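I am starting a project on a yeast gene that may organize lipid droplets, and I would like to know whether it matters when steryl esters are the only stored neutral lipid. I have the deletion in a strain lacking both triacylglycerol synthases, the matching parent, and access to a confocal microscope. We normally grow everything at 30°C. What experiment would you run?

Your most important choice is the incubator: use 37°C for 24 hours. At your usual temperature these cells contain only a few little droplets, so real defects can go unnoticed, and even seipin deletion seems mild. Warmth raises their steryl ester content and gives you more droplets to judge.

1. Build a seipin deletion in the same parent as a benchmark.
2. Inoculate three overnight cultures per strain to OD600 0.1 in inositol-free synthetic medium with 2% glucose. Run both temperatures at 200 rpm.
3. Make sure every strain saturates and survives.
4. Add 1 µg/mL BODIPY 493/503 and record stacks spanning the cells.
5. Obtain some 1,500 diameters per genotype, plus counts for at least 100 cells, including those without droplets.
6. Compare distribution shapes, watching for extra droplets at both ends.

Believe a normal-looking mutant only when the benchmark is obviously aberrant and the parent has gained droplets at 37°C. The benefit is uncertain beyond the seipin complex, and temperature affects membrane composition too, so report both sets.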